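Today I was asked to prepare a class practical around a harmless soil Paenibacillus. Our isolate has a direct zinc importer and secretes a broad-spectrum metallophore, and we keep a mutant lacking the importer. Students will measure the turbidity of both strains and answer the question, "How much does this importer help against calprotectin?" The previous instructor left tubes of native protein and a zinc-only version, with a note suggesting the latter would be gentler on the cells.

Gentler is not a safe assumption. That version binds less zinc, but the manganese and iron it spares may hinder the metallophore's zinc delivery, making the importer look necessary when native protein would show no such need. I will hand out native protein. Students will divide each strain's blanked turbidity with protein by that without, call it R, and compute 1 − R(mutant)/R(parent) per dose. I do not know whether Paenibacillus shows this effect, so I will try both proteins beforehand, treating them as distinct metal environments.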